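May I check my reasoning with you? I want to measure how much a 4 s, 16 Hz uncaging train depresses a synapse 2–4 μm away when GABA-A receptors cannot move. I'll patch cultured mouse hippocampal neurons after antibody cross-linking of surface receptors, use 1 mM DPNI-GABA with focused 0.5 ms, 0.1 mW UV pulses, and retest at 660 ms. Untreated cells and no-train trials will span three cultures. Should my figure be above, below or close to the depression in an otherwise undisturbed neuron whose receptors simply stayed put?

Once the receptors are fixed in place, desensitized ones can no longer travel from the stimulated synapse to its neighbour. Any remaining depression must come mainly from GABA spreading there or from a change in chloride driving force, so the question is whether your method appreciably alters those.

I would first consider whether the antibodies obstruct GABA and shield the neighbour. They are roughly 10–15 nm across and form a porous, patchy coat, whereas GABA is smaller than a nanometre and covers 2–4 μm in roughly a few milliseconds. In culture, it can also travel through the open bath above the membrane. Shielding would require a nearly continuous seal, and a slight delay would hardly matter over a 4 s train. I would dismiss that concern.

The cage deserves a thought too, because DPNI-GABA at 1 mM partly antagonizes GABA-A receptors and could blunt desensitization by stray GABA. However, steady block is present in both the baseline and test responses, so its direct effect on amplitude cancels. To hide a large depression, it would have to be suppressing substantial spillover. Your brief, weak, focused pulses release GABA into roughly a femtolitre, which is diluted by roughly a hundredfold or more at the neighbour and largely disperses in the 62.5 ms between pulses. There should be little depression for the cage to hide, with the most exposure at 2 μm. The 660 ms wait also allows some recovery from desensitization and any local chloride shift.

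Your figure should therefore be close to that of a neuron whose receptors simply stayed put, and probably small in both cases. If mobile, desensitized receptors carry depression between synapses, your untreated cells should show more, and the difference is a reasonable estimate of that contribution once each group is corrected using its no-train trials.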